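Can a tagged protein pass inspection and still be faulty? The A2A adenosine receptor, with a bulky tag on its inner tail, binds blockers normally but needs far more stimulant to signal. The tag probably obstructs the G protein that relays the message.

The worm protein LIN-28, fused to GFP, is normally abundant, and the animals look healthy. Yet it is weakened enough to conceal the developmental defects that moderate overproduction should cause. In each case, an attachment spares the property checked and damages another.

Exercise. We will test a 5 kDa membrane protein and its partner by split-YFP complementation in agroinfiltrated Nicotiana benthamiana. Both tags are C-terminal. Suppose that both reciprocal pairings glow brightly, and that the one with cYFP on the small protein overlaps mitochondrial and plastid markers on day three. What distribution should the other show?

Solution. It cannot be assumed to match. Brightness, like blocker binding or abundance, is the property checked, and targeting is the one at risk. Exchanging fragments can remove an entire organelle from the pattern, probably by covering a targeting signal. Whether that happens for this pair is unknown, and size is a poor guide, since even a whole fluorescent protein can permit targeting that a fragment prevents.

Image both pairings with each marker, scoring them separately over three experiments. Repeat with the small protein tagged at its N-terminus. Because expression also shifts location, begin at a total OD600 of 0.3 and see whether the pattern survives titration.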